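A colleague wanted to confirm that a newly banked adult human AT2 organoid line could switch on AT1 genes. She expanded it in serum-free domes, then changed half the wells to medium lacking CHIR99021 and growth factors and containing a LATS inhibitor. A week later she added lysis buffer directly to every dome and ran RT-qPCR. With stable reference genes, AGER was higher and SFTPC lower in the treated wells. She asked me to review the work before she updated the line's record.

Her procedure suits her question. I considered whether the medium might have compromised the harvest, since withdrawal combined with LATS inhibition can produce compact, unhealthy adult organoids that resist coming apart. When the goal is live sorting or single-cell sequencing, this can cost cells and injure the survivors. The remedy there is to inhibit LATS in complete expansion medium, where AGER still appears, and then digest the mixed, largely transitional culture under observation for as long as thirty minutes.

She lysed the domes directly, however. Her RNA did not depend on releasing intact cells, so there was no dissociation step at which fragile ones could be lost. For demonstrating marker induction in a lysate, withdrawal is a reasonable choice, and retaining AT2 cells would have diluted the change she wanted to see.

I recommended the ordinary checks of RNA quality, melt curves and controls without reverse transcriptase, with expression normalized to her reference genes. Provided those pass, she can record that the line induces AGER and downregulates SFTPC, and test the next line the same way.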